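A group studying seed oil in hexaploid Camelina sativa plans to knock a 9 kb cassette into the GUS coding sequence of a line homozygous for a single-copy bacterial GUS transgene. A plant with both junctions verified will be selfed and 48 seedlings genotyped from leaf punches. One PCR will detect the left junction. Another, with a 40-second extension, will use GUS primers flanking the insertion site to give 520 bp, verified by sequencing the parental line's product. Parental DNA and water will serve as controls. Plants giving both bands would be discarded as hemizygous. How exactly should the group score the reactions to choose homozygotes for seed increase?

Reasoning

What does each band mean? The junction band reports at least one inserted allele. The 520 bp band reports a GUS allele without the cassette. An inserted allele would give about 9.5 kb, which should not amplify in 40 seconds under ordinary conditions. Homozygotes are therefore recognized by losing the small band.

Could hexaploidy keep that band present anyway? For a native gene, the other subgenomes could supply it. But GUS is bacterial and sits at one locus, so it has no homoeologs. The parental product has also been sequenced. Camelina inherits its chromosomes in regular pairs, so I expect ordinary single-locus segregation. Leaf punches avoid maternal seed coat DNA.

Could the band vanish for the wrong reason? Poor DNA would usually lose the junction band too, and the parental control tests the flanking reaction mix. What if editing destroyed a primer site on the other allele? Then no seedlings would give both bands, and about a quarter would give neither. The planned reactions would make that obvious.

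Are 48 seedlings enough? From a hemizygous parent I expect about 12 homozygotes, 24 hemizygotes and 12 without the insert. The chance of getting no homozygote is about one in a million.

I am confident that the usual scoring applies. Accept a run when parental DNA gives only the 520 bp band and water gives nothing. Score seedlings with both bands as hemizygous and discard them as planned. Discard those with only the 520 bp band as lacking the insert. Treat those with neither band as unscored and repeat them. Keep seedlings with the junction band and no 520 bp band as the homozygotes for seed increase.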